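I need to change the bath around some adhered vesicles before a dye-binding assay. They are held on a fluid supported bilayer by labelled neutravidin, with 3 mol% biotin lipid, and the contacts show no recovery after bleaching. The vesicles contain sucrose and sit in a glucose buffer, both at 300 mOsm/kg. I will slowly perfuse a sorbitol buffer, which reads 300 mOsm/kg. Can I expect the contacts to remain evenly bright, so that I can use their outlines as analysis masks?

The usual approach is to treat a contact that does not recover from bleaching as a fixed, uniform patch. Its flaw is that bleaching says little about motion under load. When a strong hyperosmotic step draws water into the gap, blisters stretch lipid-anchored bonds and push them aside intact, leaving dark holes.

That requires an osmotic pressure jump above roughly c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy. Your old and new buffers are both 300 mOsm/kg, and neither glucose nor sorbitol crosses the bilayer appreciably during a short exchange. There is essentially no jump, so nothing will inflate blisters, and the usual expectation is right.

Go ahead with your masks. Record the neutravidin channel, subtract the background and threshold each contact as one continuous region. Perfuse gently, keeping the chamber covered to limit evaporation. Take another frame afterward to correct for stage drift and confirm the outlines, then measure your dye within them. The contacts should stay evenly bright, apart from ordinary photobleaching.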